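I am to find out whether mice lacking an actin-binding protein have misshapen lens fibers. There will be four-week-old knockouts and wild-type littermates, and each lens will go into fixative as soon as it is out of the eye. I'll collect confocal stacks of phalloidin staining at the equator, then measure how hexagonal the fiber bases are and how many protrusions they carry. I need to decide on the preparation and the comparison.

Can I trust the wild-type lenses to show normal shape? The case where I couldn't is organ culture. When young mouse lenses spend 24 hours without serum, their equatorial fibers lose their hexagonal bases and put out extra protrusions, which is why such cultures get 1 ng/mL FGF2 for shape work.

My lenses go from the eye into fixative. They spend no time in culture, so they need no FGF2. They are the very kind of specimen that cultured lenses are checked against, and the ordinary littermate comparison is right.

First, I'll have the fixative ready and dissect one animal at a time, taking care not to pinch the equator or tear the capsule. I'll alternate genotypes so that handling is comparable.

Second, I'll fix every lens for the same time in our usual paraformaldehyde solution, then wash, permeabilize and stain with phalloidin and a nuclear dye. Both genotypes will be in every staining batch.

Third, I'll have the samples coded and image them with identical settings, using the equatorial fulcrum as my landmark.

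Fourth, I'll score two zones separately. The youngest fibers, still anchored at the fulcrum, normally have smooth hexagonal bases. Fibers that have just detached normally begin to form posterior lamellipodia. Pooling them could make a difference in imaging position look like a difference between genotypes.

Fifth, I'll calculate the fraction of six-sided bases and the protrusions per fiber in each zone. I'll average within each mouse, since the animal is my independent unit, and only then break the code.

A consistent difference between genotypes in matching zones will count as a phenotype of the knockout. I'll book the microscope and follow the standard fixation protocol as it stands.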